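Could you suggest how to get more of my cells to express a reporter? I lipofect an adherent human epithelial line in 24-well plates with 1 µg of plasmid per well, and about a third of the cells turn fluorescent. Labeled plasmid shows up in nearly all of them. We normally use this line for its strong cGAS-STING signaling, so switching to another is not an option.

Try much less DNA. Uptake is already good, and surplus plasmid may be provoking defenses that suppress expression. Run triplicates at 1, 0.5, 0.25, 0.1 and 0.05 µg per well, all with your present lipid volume. Leave out filler DNA, since the cells can sense that too. Score percent positive, brightness and live cell number at 24 and 48 hours, then adopt the lowest dose on the plateau. A tenth of your usual amount may work substantially better. Evidence across cell lines is thin, so let this plate decide.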